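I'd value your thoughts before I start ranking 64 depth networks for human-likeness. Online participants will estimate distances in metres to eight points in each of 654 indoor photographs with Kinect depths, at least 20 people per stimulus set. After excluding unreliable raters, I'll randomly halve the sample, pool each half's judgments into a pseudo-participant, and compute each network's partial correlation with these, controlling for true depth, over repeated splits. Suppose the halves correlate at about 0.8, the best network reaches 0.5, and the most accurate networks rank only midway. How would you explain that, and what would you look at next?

Let's start with what our number responds to. We remove the linear effect of Kinect depth from human and network estimates, then ask whether the leftovers agree. Anything they share counts, whether or not it reflects a similar way of seeing.

Suppose there were no shared perceptual bias at all. We could still get a positive correlation wherever the Kinect is wrong and both observers are right. But ordinary sensor errors are centimetres, while human errors are probably tens of centimetres or more. Reaching 0.5 would require the sensor to explain at least roughly a quarter of human residual variance. That is unlikely outside glass, mirrors and edges, and it would tend to favour accurate networks, so it explains our ranking poorly.

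Next, the shared error could be quite simple. Linear adjustment leaves curved compression of distance behind, along with any tendency to judge a whole room too large or too small. These could supply much of the 0.5. They would still be real similarities, but would say little about perceived shape within a scene.

Could accurate networks lose merely because their errors are small? Correlation ignores scale, so smallness alone doesn't penalise them. Their remaining errors must follow a different pattern, or consist more of noise.

So, assuming the 0.8 is also a partial correlation, we have highly reproducible human biases that the best network captures only partly. The ceiling for a noiseless model predicting one half is about 0.9, the square root of 0.8. Accuracy and human-likeness are different properties, most likely because accurate networks learn to correct the priors that people rely on. Next we should fit depth nonlinearly, separate each image's errors into scale, offset, tilt and remaining shape, and rerank on each component. We can then mask doubtful Kinect points and compare training data and architectures, bootstrapping over images to see which rank differences hold.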